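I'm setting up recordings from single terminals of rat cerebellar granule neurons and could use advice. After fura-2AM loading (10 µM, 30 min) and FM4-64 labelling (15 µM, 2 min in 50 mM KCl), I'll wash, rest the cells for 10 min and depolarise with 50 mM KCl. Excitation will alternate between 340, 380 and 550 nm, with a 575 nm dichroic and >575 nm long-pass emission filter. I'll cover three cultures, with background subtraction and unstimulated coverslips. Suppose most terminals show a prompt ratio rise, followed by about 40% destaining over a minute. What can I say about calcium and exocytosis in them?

I'll start with calcium, which enters on depolarisation and binds cytosolic fura-2. That dye emits near 510 nm, so the filter discards most of its light, leaving a weak but still calcium-sensitive red tail. FM4-64 is also somewhat excited by ultraviolet light, and its emission passes the same filter. Background subtraction won't remove this terminal-specific contribution, which could be substantial beside the fura-2 tail.

Could that create the ratio rise? A steady FM4-64 contribution would only compress it. A falling contribution could shift the ratio, but would track destaining, whereas this rise comes first. I therefore read the prompt rise as calcium, although its size and later course may be distorted.

Next I follow FM4-64 into recycled vesicles, out on fusion and away into the bath. Fura-2 absorbs essentially nothing at 550 nm, so that channel stays clean. Bleaching would have to remove tens of percent per minute, which the unstimulated coverslips would reveal.

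I'd conclude that depolarisation raises calcium in most terminals and evokes exocytosis, releasing about 40% of their dye signal in a minute. That isn't 40% of all vesicles, since some were never labelled. Before quoting calcium concentrations or decay rates, I'd measure and subtract ultraviolet bleed-through using FM4-64-only coverslips.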